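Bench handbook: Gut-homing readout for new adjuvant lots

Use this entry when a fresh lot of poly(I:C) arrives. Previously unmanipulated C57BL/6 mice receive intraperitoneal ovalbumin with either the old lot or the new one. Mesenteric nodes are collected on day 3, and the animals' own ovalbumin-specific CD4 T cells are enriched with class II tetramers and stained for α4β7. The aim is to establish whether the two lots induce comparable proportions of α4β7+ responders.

1. Note the responders' origin. Transferring 50,000–200,000 OT-II cells instead of 5,000 elevates nodal α4β7 frequency on day 3, though no longer on day 5. These responders are endogenous, so proceed without a cell-dose titration.
2. Gate live, tetramer-positive CD4 cells identically throughout, because shifting gates can mimic lot differences.
3. Record each mouse's α4β7+ percentage and event count, because sparse samples give imprecise percentages.
4. Calculate the new-minus-old mean difference with its confidence interval. Accept the lot if that interval lies within your preset tolerance, because nonsignificance alone cannot establish equivalence.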